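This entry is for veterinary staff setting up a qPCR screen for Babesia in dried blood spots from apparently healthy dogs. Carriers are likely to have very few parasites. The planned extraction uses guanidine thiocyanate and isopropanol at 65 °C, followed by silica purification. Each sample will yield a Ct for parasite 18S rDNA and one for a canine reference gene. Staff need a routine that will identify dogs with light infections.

Most people would first try overnight lysis and trust the canine gene to confirm recovery. In low-density laboratory spots of one Plasmodium falciparum strain, that treatment abolishes the parasite signal while improving the host signal. The cause is unknown. The effect is not established for Babesia, so guard against it here.

1. Start with **one hour at 65 °C** in 3 M guanidine thiocyanate and 16.7% isopropanol, then purify immediately. This avoids the loss in falciparum spots.
2. Include a low-density Babesia spot and a blank in every batch, because good host DNA can accompany a false negative.
3. Before allowing overnight lysis, extract three matched weak spots plus a blank at each duration, in your usual tubes and seals, timed to finish together. Parasite qPCR will show whether loss occurs, though not why.
4. If both durations fail, check the alcohol, buffer and PCR. If overnight is no worse and the blanks are clean, confirm it in your final assay before adopting it.
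5. If the overnight signal vanishes or its Ct rises beyond replicate scatter, keep the one-hour lysis.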